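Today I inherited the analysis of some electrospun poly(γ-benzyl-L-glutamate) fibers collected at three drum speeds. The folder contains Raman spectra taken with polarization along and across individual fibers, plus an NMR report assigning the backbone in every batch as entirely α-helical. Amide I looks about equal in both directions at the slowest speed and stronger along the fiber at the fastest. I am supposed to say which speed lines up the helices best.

Can I trust amide I here? It would mislead me if aligned 3₁-helices accompanied the α-helices, as can happen in silk, since their opposing polarizations can cancel. These batches are entirely α-helical, so that cannot be happening, and I need no additional bands. I will fit the paired amide I peaks on their common intensity scale, compute P = (I∥ − I⊥)/(I∥ + I⊥) from the heights, and rank the speeds with replicate error bars. The most positive value marks the best axial alignment, while zero means I detected no preference.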